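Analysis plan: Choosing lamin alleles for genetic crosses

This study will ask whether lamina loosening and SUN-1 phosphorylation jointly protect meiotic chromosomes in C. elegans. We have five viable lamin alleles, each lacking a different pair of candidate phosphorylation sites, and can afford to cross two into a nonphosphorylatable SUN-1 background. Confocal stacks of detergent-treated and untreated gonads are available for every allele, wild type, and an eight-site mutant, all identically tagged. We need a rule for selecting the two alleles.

Selection will rest chiefly on lamin redistribution in untreated gonads. Ranking by detergent resistance alone could discard useful alleles, since residual phosphorylation may preserve extraction when the inward shift is largely lost.

We will measure mean intensities in one equatorial section per nucleus, using images whose interior signal exceeds background. Each nucleus will yield Q = (rim − background)/(interior − background), and each gonad will yield D = mean transition-zone Q/mean mitotic Q. With gonads as replicates, we will compare each allele directly with wild type, which should fall below 1. Because this measure has been examined in few mutants, we will assume no cutoff and let pilot variance determine sample size.

Treated gonads will provide meiotic rim intensity as a percentage of mitotic rim intensity, with the eight-site mutant as the resistant reference.

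We will cross the two alleles whose D rises most convincingly toward 1, even if they extract normally, and then score diakinesis chromosomes for corroboration. Alleles normal in both assays will be recorded as having no detectable effect and reserved for larger site combinations.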